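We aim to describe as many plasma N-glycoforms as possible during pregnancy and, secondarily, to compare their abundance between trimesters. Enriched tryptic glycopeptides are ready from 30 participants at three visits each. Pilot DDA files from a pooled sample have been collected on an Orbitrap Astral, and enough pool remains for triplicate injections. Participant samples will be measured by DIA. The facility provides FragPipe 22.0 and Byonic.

Coverage will come from a direct search of the DIA spectra. A DDA library would fall short because FragPipe 22.0's default glyco-N-DIA workflow writes out only glycans registered in UniMod. Nearly half the identifications may be discarded, and neither more runs nor a broader glycan search will rescue them.

1. We will set the precursor range from the pilot identifications, starting from m/z 955–1655 with 3 Th windows, 4 ms injections and 30% normalized collision energy. Wider windows mix more precursors, while higher energy sacrifices informative Y ions.

2. We will search every DIA file in Byonic, deriving precursor mass and charge from MS1. Settings will be two precursors per scan, 10 ppm precursor tolerance, 20 ppm fragment tolerance and a 1% false discovery rate per run. Pool identifications must recur across injections. We will not rely on DIA-Umpire, which is likely to recover about a quarter as much, or on MSFragger treating DIA as DDA, which recovers very little.

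3. Before quantifying participants, we will search the DDA files, export a library and reduce both outputs to unique peptide-glycan pairs. We will calculate retention = pairs exported / pairs identified, overall and by composition. Wholly absent compositions will be checked against the builder's UniMod table.

4. If there are gaps, we will try an extended table or a builder that accepts arbitrary masses. Both fixes are unproven, so we will recalculate retention and trace restored glycans into the quantitative report. Failing that, trimester comparisons will be declared to cover a subset.

5. We will review Y ions and monoisotopic peaks for principal findings. Two fucoses differ from one sialic acid by just 1.02 Da, and oxidation can imitate the difference between hexose and fucose.

Evidence for the expected depth is narrow, and the engines control errors differently. Byonic's peptide-level threshold does not validate glycans, and it can miss library hits, so we will report the overlap between both routes in our pool.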